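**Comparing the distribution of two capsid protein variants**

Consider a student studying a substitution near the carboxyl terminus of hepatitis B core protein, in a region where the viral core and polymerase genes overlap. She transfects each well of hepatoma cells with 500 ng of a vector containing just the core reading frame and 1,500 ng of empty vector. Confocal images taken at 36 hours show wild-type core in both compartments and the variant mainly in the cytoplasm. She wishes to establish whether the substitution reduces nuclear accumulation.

The first task is to list the proteins that the transfected DNA can make. Investigators working in this overlap often supply wild-type polymerase from a second plasmid. Because polymerase tends to hold core in the cytoplasm, they should begin with less than one part polymerase plasmid to five parts core plasmid by mass, and verify any cytoplasmic phenotype without it. This student's cells receive a core reading frame and empty vector. They have no source of viral polymerase, so a direct comparison with wild type is appropriate, and her mixture can stay as it is.

She begins by mapping normal behavior at a few core doses and harvest times, adjusting the empty vector to keep total DNA constant. This step matters most because wild type has no fixed distribution. It can be appreciably nuclear when scarce or newly expressed, and it shifts toward the cytoplasm as it accumulates. The variant is run alongside it at matching doses and times and stained with the same antibody.

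Next she compares protein levels on a Western blot. A variant that accumulates to a much higher level might look cytoplasmic for that reason alone.

She then has the slides coded and assigns roughly 500 core-positive cells from each sample to mainly nuclear, mixed or mainly cytoplasmic classes. Three independent transfections show whether the difference exceeds ordinary variation between experiments.

Finally, she separates nuclei from cytoplasm and blots both fractions for core. Agreement strengthens the finding, although this assay can be less sensitive than microscopy.

If the variant is reproducibly less nuclear at similar expression, she can conclude that the substitution reduces nuclear accumulation in these cells. Whether it does so by altering import, export or retention is a question for further experiments.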